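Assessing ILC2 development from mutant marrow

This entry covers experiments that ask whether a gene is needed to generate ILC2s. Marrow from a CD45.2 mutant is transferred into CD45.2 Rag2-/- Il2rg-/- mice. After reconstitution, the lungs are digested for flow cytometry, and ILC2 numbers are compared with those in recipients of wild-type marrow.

Score only ST2+ CD25+ cells as graft-derived ILC2s, using untransplanted hosts as the baseline.

1. Process identically conditioned, untransplanted mice with each harvest. Their lungs may hold Lineage- CD127+ cells, some Gata3-high, that mimic donor output. Findings differ between laboratories, so check ours.
2. Require both markers within the Lineage- CD127+ Gata3-high RORγt- gate, because the host cells lack them.
3. Confirm that wild-type recipients fill this gate while untransplanted mice leave it essentially empty, which validates it.
4. Accept only counts clearly above baseline, since Gata3 alone cannot establish origin.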